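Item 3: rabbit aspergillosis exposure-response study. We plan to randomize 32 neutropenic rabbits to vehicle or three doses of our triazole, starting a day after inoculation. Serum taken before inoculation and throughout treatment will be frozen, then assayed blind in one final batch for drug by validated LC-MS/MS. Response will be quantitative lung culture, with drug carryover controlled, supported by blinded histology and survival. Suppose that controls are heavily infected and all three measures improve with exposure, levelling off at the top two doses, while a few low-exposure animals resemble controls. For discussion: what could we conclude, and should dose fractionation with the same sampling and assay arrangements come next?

Between the dose and the reported concentration, the triazole can be incompletely absorbed, metabolized, bound to protein or lost in the freezer. Differences in absorption and clearance are captured by measuring each rabbit's exposure, and they could readily explain why a few low-exposure animals resemble controls. LC-MS/MS distinguishes parent drug from metabolites and, unlike a bioassay, does not mistake antifungal activity in serum for drug. The samples taken before inoculation provide blanks for interference.

Storage gives me brief pause, since the earliest samples wait longest. However, frozen stability is an ordinary part of assay validation, and nothing here suggests an unstable compound. One blinded batch also avoids variation between runs. Since no dose is adjusted from these concentrations, having them only at the end costs the design nothing. Protein binding matters for translation to patients, but does not undo the comparison among these rabbits.

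Drug that reaches the lung could travel into the homogenate and suppress growth on the plate, imitating killing in the animal. Carryover is controlled, though, and could not improve histology or survival. The fungus can also mislead, because colony counts from fragmented hyphae track biomass imperfectly, and animals dying early are sampled at a different stage. Agreement among all three measures makes either an unlikely source of the whole effect. Heavily infected controls show that the model took, while randomized dosing argues against illness merely determining exposure.

I would therefore conclude that the drug has exposure-dependent efficacy in this model, approaching the greatest measurable effect at the top two doses. That plateau could reflect the limits of the endpoints, so it need not mean sterilization, and about eight rabbits per group will locate it only approximately. The low-exposure failures fit the curve without requiring resistance.

What remains unknown is whether peak concentration, total exposure or time above a threshold drives the response, because they rise together on a single schedule. Dose fractionation separates them, so I would run it next, around the steep part of the curve, with the same sampling and assay arrangements.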